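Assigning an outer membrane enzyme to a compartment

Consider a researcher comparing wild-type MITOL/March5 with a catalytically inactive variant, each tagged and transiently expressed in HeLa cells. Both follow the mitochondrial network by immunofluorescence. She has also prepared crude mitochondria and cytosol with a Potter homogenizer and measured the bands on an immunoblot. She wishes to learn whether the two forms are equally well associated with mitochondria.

MITOL does not reliably remain in the membrane once a cell is broken. Although it has four transmembrane segments, an appreciable part of the overexpressed protein can turn up in the cytosolic fraction. A crude pellet therefore understates mitochondrial residence, and a difference between variants may originate at the bench.

The preparation should be repeated rapidly on ice, with 10 µM NMS-873 as a starting concentration in the lysis buffer. This compound inhibits p97/VCP, an ATPase suspected of extracting MITOL after homogenization. The cultures themselves are left untreated. The postnuclear supernatant is centrifuged at 3,000 × g to enrich mitochondria, and the resulting supernatant at 100,000 × g to enrich peroxisomes. Equal cell equivalents are probed for MITOL, TOM20, PMP70 and LDH. For each variant, release equals the final soluble signal divided by the summed signal of the three fractions, which should agree with the input.

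Only the combined procedure is known to be serviceable, and the inhibitor's specific contribution awaits proof. Each variant thus requires a matched vehicle preparation. Lower release with inhibitor suggests detachment after lysis, while intact-cell imaging remains the check on true location.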